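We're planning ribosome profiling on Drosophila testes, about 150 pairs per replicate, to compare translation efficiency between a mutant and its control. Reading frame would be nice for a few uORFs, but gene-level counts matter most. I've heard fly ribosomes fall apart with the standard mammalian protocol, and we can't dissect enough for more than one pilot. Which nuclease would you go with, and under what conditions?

I'd use micrococcal nuclease (MNase). Fly ribosomes are unusually sensitive to RNase I, whereas MNase spares them and gives good gene-level counts. Its A/T preference blurs reading frame, but largely cancels between genotypes.

1. Dissect in small batches, snap-freeze, and grind in about 200 µl of 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM MgCl2, 0.5% Triton X-100, 1 mM DTT and 100 µg/ml cycloheximide, without EGTA.
2. Clarify and save 10 to 15% for RNA-seq.
3. Add CaCl2 to 5 mM and about 3 U MNase per µg RNA, then digest for 40 minutes at 25°C. These are Roche-style units, and NEB gel units are roughly tenfold smaller.
4. Stop with 10 mM EGTA and pellet through a 1 M sucrose cushion, which loses less than a gradient.
5. Cut about 26 to 36 nt and use a low-input library method with UMIs. Deplete fly rRNA, especially 2S, which at 30 nt runs with your footprints.

Before the pilot, try one-third, standard and triple doses on whole-fly lysate at matched RNA concentration and salt. Choose the lowest that collapses polysomes into 80S, then sequence the testis pilot shallowly. Mild MNase digestion can leave 3′UTR fragments, and raising the salt may preserve more of them. This may not hold in every prep, so check their share in the pilot, and count only coding reads for translation efficiency.

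RNase T1 is a gentle fallback, though it cuts only after G. If frame becomes essential, try nuclease P1 or low-dose RNase I on whole flies first.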